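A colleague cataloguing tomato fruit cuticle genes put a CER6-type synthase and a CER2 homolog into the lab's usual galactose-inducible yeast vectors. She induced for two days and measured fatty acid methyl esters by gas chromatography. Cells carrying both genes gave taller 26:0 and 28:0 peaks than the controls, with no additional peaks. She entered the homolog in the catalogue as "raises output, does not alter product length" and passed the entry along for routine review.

The longest fatty acid seen in yeast depends on the expression conditions and host as well as on the proteins being tested. A maize pair can seem merely to raise output under GAL1, yet add two more carbons under a constitutive regime. The second half of this entry is therefore premature.

She should move both genes behind GPD (TDH3) on high-copy plasmids and grow a wild-type diploid carrying them in selective glucose medium for 72 hours at 30°C. Promoter, sugar and time should all change, since nobody knows which is responsible. Empty vectors and each gene alone belong in the same run, along with a standard showing that traces of 30:0 are detectable. A longer product unique to the pair would support extension and should be confirmed in another diploid.

The support for this regime comes from maize, and galactose works for Arabidopsis pairs, so only the repeat will show how tomato behaves. For now, the entry should list her conditions and read "raises output, with extension unresolved."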